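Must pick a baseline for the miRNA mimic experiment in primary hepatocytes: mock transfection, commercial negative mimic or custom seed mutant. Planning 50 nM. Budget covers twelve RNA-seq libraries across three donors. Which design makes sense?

I'd use the commercial negative mimic as the primary baseline and run four conditions in each donor: your mimic, the negative mimic, the seed mutant and mock. Match the supplier, chemistry and dose across the duplexes. Mock alone misses the effects of loading cells with small RNA, while a seed mutant acquires a new seed and its own targets.

The commercial control can have off-targets too, so the other arms earn their libraries. Mock reveals when an apparent hit is really a change caused by the control, and the mutant tests seed dependence. Trust most the genes that move in the same direction against both duplex controls. For the mutant, change two or three bases within positions 2 to 8 and check that you haven't recreated a liver miRNA seed.

I'd also lower the dose, because 50 nM can compete with endogenous miRNAs for Argonaute and cause nonspecific changes. Pilot 1, 5, 10 and 50 nM by qPCR, measuring two or three known targets, IFIT1 for an interferon response and albumin for hepatocyte condition. Take the lowest dose that gives clear repression, often 5 to 10 nM. Include both control duplexes and replace either if it differs clearly from mock.

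Harvest at about 24 hours to favor direct targets, or 48 for downstream effects. Pool two or three wells per condition, prepare all twelve libraries together and include donor as a blocking factor in DESeq2 or edgeR. Then check that downregulated genes are enriched for your seed match in their 3′ UTRs, and run the same check for the controls' seeds if their sequences are available.

If the custom mutant is too slow or costly, use those three libraries for mock's untransfected counterpart only if delivery stress matters to your question. Otherwise, put them toward a fourth donor, if you can get one, for more power.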